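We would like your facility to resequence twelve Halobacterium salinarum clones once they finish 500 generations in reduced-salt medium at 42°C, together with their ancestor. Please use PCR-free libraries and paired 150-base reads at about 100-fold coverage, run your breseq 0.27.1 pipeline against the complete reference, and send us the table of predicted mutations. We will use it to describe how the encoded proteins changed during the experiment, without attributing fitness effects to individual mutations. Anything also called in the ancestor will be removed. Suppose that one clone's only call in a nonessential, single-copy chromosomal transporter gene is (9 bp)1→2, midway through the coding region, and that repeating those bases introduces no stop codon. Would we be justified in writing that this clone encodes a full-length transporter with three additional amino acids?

Nine extra bases preserve the reading frame wherever they fall within a codon, and you have excluded a new stop. If the two copies sit side by side, your sentence is correct. Ordinary sequencing error is unlikely at 100-fold coverage with PCR-free libraries, a single-copy gene should map cleanly, and subtracting the ancestor deals with preexisting differences.

The length of the repeat gives me pause in this organism, though. Halobacterium salinarum carries many active insertion sequences, and several duplicate roughly eight to eleven bases of their target when they move. Such an event also leaves two copies of a short sequence, but with an entire element between them. A nonessential gene is a plausible landing place over 500 generations.

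Would our table distinguish the two? A 150-base read easily spans a tandem duplication, but it cannot span an element of 500 bases or more. Reads from inside the element map to its copies elsewhere, so the pipeline must reconstruct the insertion from its two junctions. Although breseq can do that, success depends on repeat annotation and on resolving both ends, and unresolved junctions are listed separately from the predicted mutations you requested. A well-supported tandem call should be real, but I would not trust the notation alone to exclude a partly interpreted insertion. Nor does being the only call mean that it is the only evidence in that gene.

If an element is there, the transporter is interrupted halfway and probably truncated. You would be describing a likely knockout as an intact, slightly longer protein. Avoiding fitness claims would not protect you, because the protein description itself would be wrong.

I cannot give you reliable odds from that table entry, so please hold the sentence until we have examined the alignments and unassigned junctions at the site, which requires no new sequencing. If reads run through both copies into unique sequence on each side, with no junctions to a mobile element, you can write it with confidence.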